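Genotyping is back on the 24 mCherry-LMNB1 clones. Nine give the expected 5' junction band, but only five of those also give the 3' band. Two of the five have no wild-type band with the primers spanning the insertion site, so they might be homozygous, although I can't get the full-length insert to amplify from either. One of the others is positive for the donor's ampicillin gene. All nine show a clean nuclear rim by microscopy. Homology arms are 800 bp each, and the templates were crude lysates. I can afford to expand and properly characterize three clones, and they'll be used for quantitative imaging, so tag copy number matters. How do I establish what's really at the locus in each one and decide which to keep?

I'd choose by mCherry copy number and allele sequencing, working from the five clones with both junctions. Don't call the two homozygous yet. A missing wild-type band can also mean a large deletion, or a concatemer or backbone insertion too long to amplify, though crude lysate alone could explain the failed long PCR. A clean rim doesn't distinguish these.

1. Freeze all nine, and column-purify DNA from one well of each of the five, plus parental cells. Drop the ampicillin-positive clone if that result repeats, and test the rest for both ampicillin and the plasmid origin.
2. Repeat the spanning PCR with a long-range polymerase and primers outside both arms. Expect about 2.3 kb plus flanks for mCherry alone, 0.7 kb above wild type. Use a known heterozygous candidate as a control, remembering that the shorter allele amplifies preferentially.
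3. Sequence the products, conveniently by nanopore. Include the untagged allele, which often carries an indel that could disrupt lamin B1.
4. Measure mCherry and an LMNB1 sequence just outside the arms by ddPCR against a reference locus. Compare with parental cells, since your line may have more than two alleles. A core facility can run this, and qPCR is a rougher fallback.

In a diploid line, two mCherry copies, two LMNB1 copies and only a correct tagged product support homozygosity. One mCherry copy with no wild-type band suggests a damaged second allele. More mCherry copies than tagged alleles indicates a concatemer or random integration.

Expand the best three, favoring confirmed homozygotes, then single-copy heterozygotes with an intact second allele. Blot for lamin B1 and mCherry to check for normal total levels, a fusion near 95 kDa and no free tag, and check growth and nuclear shape.

For counting molecules, use a homozygote. For relative measurements, a clean heterozygote works well. If too few pass, retest the four clones lacking the 3' band using purified DNA and new primers.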